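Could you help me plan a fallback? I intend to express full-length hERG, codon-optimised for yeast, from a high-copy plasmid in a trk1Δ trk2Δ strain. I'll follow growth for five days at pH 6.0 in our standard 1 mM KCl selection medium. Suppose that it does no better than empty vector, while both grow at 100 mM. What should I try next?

Most people would blame human codons, but your gene has already been recoded. I would look instead at your reliance on one standard test level for a new subject. Every responder needs some minimum input, and beneath it a modest ability looks just like none. Embryonic neurons on stripes of a guidance protein show this: a dose that repels one population leaves another evenly scattered, yet about five times as much makes the second gather on the stripes.

Your dose is potassium, and 1 mM suits proteins that import it efficiently. hERG opens on depolarisation, so it is probably shut most of the time at yeast's very negative membrane potential. You could end up abandoning a working construct.

So raise the potassium before you reclone. Full-length hERG can fail at 1 mM and still rescue at about 5–10 mM. Not every lab gets the same result, so test it in your own medium. Wash the channel and empty-vector cultures well, and run both at room temperature in 2, 5, 7.5, 10, 15, 20 and 30 mM KCl, keeping 100 mM as a health check. Choose the concentration with the largest reproducible gap in growth rate, which should lie just below the point where empty vector takes off.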